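Lever training is meant to reveal which rats will learn to work for nicotine. Some initially press drug and dummy levers alike, then discriminate later when doses cost more presses, possibly because accuracy now pays. Early sorting counts them as failures. In general, a test that closes early measures speed while appearing to measure ability.

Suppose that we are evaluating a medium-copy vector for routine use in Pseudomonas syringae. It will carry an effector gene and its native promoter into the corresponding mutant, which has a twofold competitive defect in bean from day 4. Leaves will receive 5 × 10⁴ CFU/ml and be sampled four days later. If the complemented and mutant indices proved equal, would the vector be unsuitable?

Ability is again being judged at the first opportunity, when latecomers cannot be told from failures. The plasmid-bearing strain stands where the indiscriminate rat did, and a usable vector might be discarded. The resemblance is only logical, however, for the rats also face a changed task, whereas the leaves are simply left longer.

Equal indices would not disqualify the vector. For reasons still untested, plasmid complementation can be absent on day 4, incomplete or absent on day 7, and seemingly total on day 14. Because timing may vary between constructs, sample both competitions on all three days and check plasmid retention. Base the decision on the late plateau, confirming that the uncomplemented mutant still trails wild type there.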